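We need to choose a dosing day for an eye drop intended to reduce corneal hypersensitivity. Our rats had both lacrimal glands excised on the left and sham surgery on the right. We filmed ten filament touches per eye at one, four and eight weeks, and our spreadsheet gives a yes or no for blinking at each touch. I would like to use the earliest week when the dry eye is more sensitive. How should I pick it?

Rescore the videos before choosing, because your spreadsheet does not say when each blink began. At one week, dry eyes can blink less than sham eyes under pressure but often as the filament lifts. Pooling those blinks could lead you to test your drop when the pressure response is already reduced.

Have a blinded reader mark contact and removal. A closure starting between them is a pressure response, even if it knocks the filament away. A fresh closure just afterward is a release response. Half a second is a provisional window to check on pilot clips.

For each eye, calculate the percentage of valid touches with a pressure response, the percentage with only a release response, and their sum. Report all three alongside blinking in equally long untouched periods.

Choose the earliest week when the paired comparison shows pressure responses convincingly above sham. Later weeks may qualify as nerves regrow, but evidence on that timing is thin, so let your rescored recordings decide. A week when only the sum is elevated does not qualify.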